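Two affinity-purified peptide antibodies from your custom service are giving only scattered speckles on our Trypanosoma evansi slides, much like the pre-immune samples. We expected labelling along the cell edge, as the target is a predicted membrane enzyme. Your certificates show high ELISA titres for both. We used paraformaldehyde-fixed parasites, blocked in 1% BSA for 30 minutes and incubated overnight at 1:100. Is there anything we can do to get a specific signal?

There may well be, and I would change the fixation first. T. evansi has a dense VSG coat which, if crosslinked by paraformaldehyde while warm, may hide membrane proteins even after detergent. You also don't mention permeabilisation, which is essential if either peptide lies on the cytoplasmic side.

Chill and wash the parasites in ice-cold PBS with glucose, then compare these preparations:

- Fix in prechilled 3% paraformaldehyde at 0°C for 10 minutes, which probably preserves gaps in the coat. This is extrapolated from T. brucei, so run your usual fixation alongside. Give half of each 0.1% Triton X-100 for 5 minutes to expose internal epitopes.
- Fix in methanol at minus 20°C for 10 minutes to disrupt the coat and membrane.
- Heat paraformaldehyde-fixed slides in 10 mM citrate, pH 6, at 95°C for 10 minutes to uncover masked epitopes.

To reduce speckles, spin both primary and secondary antibodies at 15,000 g for 10 minutes and block for an hour in 5% serum from the secondary's host. Try 1, 5 and 10 µg/ml, alongside matched pre-immune IgG and a secondary-only control. Real staining should disappear after preincubation with the immunising peptide.

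Please also run a western blot of about ten million parasites per lane, because our ELISA titres show peptide recognition, which doesn't guarantee binding to the folded protein. A band of the expected size justifies further optimisation. If there is none, even in a membrane fraction, check expression in bloodstream forms and send us the results so we can review the peptides or discuss a recombinant antigen.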